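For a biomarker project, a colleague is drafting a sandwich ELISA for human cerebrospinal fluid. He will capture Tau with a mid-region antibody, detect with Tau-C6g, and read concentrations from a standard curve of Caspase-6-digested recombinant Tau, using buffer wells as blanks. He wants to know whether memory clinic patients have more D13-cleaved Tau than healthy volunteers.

Review: A good standard curve would show that the plate detects the digest, but would not identify what produces signal in cerebrospinal fluid. Tau-C6g stains paraffin brain sections from wild-type mice, whose Tau is believed to lack the epitope, and some of its staining in Alzheimer sections resists preadsorption. A plate assay may behave differently, but buffer blanks cannot tell him whether it does. He should check as follows.

1. Prepare the positive control by digesting 189 ng of recombinant human Tau with 330 ng of active Caspase-6 at 37 °C for 1 or 4 hours, scaling up as needed. Confirm that it gives a signal and that undigested Tau does not.
2. On one plate, run that control, several patient samples and fluid expected to lack the epitope. Use wild-type mouse cerebrospinal fluid and, as a closer match, human fluid thoroughly depleted of Tau.
3. Duplicate all these wells without Tau-C6g, and correct any background there before interpreting the rest.
4. Require the epitope-free fluids to read as blank. This is the decisive comparison, since signal there would be converted into a concentration of a fragment that is absent.
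5. If they are blank and patient samples respond, preadsorb Tau-C6g with digested Tau and, separately, with undigested Tau. Only the digest should remove the response. Apply both mixtures to sample-free wells too, because the capture antibody can bind the added Tau.
6. If he wants supporting evidence, he can try a denaturing blot beside the digest, with undigested Tau and epitope-free fluid as negatives. That blot detects the recombinant product, but has not been validated even for brain, so no band would mean no answer.

Approve the pilot plate now, and release the full sample collection only if it passes. If it fails, he should leave D13 cleavage unquantified and develop an independent measurement, such as targeted mass spectrometry.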